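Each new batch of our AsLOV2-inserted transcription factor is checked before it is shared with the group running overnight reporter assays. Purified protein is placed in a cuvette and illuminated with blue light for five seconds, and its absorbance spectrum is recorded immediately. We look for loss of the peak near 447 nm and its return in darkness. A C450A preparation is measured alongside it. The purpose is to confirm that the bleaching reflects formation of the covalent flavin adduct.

Cysteine mutants can mislead when cells accumulate a reporter through hours of blue light, because signaling may persist without the adduct. Q513L is preferred there. This test measures the adduct itself, so C450A is the right control.

1. Record dark and lit spectra of both proteins, confirming that each contains flavin, since an empty protein cannot bleach.
2. Expect rapid, reversible bleaching only in the parent, because the adduct requires Cys450.
3. Label the result as photochemistry only. Reports on signaling by these mutants are mixed, so cell users should check their own controls.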